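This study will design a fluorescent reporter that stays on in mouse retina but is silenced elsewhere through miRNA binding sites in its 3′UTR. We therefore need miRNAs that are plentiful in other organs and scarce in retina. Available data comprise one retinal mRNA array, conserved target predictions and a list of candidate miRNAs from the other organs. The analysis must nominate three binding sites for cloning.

The array will serve only to exclude candidates. We will drop families whose targets lie below all expressed predicted targets (one-sided Wilcoxon and Welch tests on log signal, p < 0.1), since lowering suggests an abundant retinal miRNA.

All remaining candidates will rank equally. Raised targets will earn no preference, because their miRNAs are not detectably scarcer than those with unshifted targets, and the elevation may reflect genes with long, GC-poor 3′UTRs. Since abundant miRNAs can leave no signature, retinal RT-PCR will decide the final three sites.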